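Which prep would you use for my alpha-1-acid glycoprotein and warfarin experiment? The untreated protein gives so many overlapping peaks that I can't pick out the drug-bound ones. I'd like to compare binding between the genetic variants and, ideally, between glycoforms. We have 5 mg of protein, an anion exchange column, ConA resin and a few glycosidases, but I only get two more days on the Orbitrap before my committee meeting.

I'd use neuraminidase alone. It removes much of the overlap while preserving the branching and fucosylation you want to compare, though not necessarily their effects on binding. PNGase F would erase those differences and digests folded AGP poorly.

1. Treat 1 mg with a broad-specificity neuraminidase overnight at 37 °C, at pH 5 to 6 with the supplier's recommended units. Confirm completion beforehand, ideally on another spectrometer, since a gel shift can miss one leftover sialic acid (291 Da), which mimics two fucoses.
2. Exchange twice into 200 mM ammonium acetate, pH 7.
3. On day one, assign the drug-free spectrum at about 5 µM, then add 5, 10, 25 and 50 µM warfarin. Keep solvent constant and below 1%, and activation minimal.
4. On day two, run replicates and a nonbinding reference protein to check for nonspecific adducts. Compare bound to free ratios for each variant and glycoform.

Warfarin adds 308 Da, as does a hexose plus a fucose, and two fucoses are only 16 Da lighter. Check every assignment against the drug-free spectrum and confirm that it disappears with stronger activation.

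As a fallback for crowding, fractionate another desialylated milligram on ConA beforehand. Highly branched forms flow through, while those carrying biantennary glycans elute with 0.2 M methyl mannoside, which needs thorough removal. I'd skip anion exchange, since method development would eat your time.

Report the results as asialo-AGP. A fucose or branch may act through the sialylated tips, so glycoforms that bind equally after digestion could still differ when intact. Whether AGP does this is uncertain. For a partial check without the Orbitrap, compare warfarin binding to ConA fractions before and after desialylation by equilibrium dialysis.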